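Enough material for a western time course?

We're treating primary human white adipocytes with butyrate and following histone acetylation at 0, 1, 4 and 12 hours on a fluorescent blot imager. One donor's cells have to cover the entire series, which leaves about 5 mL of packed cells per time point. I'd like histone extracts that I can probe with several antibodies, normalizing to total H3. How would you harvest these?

Harvest each time point straight into 0.33 M sulfuric acid, with no nuclear isolation. Whatever your detector, collecting nuclei from fat cells can leave you with less than half as much extract. Skipping it still gives mostly histone, because there is so little cytoplasm and most other proteins precipitate. Prompt acidification should also halt deacetylases, though that advantage is unproven here.

Take off the medium, add about 5 mL of acid and make five Dounce passes straight away. Only then remove the fat, by spinning for 10 minutes at 250 × g and aspirating the top layer. Remix all that remains, solids included, in another tube. After 2 hours on a rotator at 4°C, give it a refrigerated hour at 100,000 × g and recover protein from the supernatant with 25% TCA.

Budget for roughly 50 µg per point. That is an extrapolation from thin evidence, and the acid ratio is a guess, so do a practice harvest. Probe whole cells and extract representing the same number of cells for H3 and H2B to see what fraction you recover.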